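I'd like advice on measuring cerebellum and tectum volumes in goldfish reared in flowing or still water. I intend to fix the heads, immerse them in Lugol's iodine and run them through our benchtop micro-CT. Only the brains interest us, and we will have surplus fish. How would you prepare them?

Since you only want brains, lift out both lenses before immersion and keep the eye cups in the head. Left in, lenses become heavily iodinated and can introduce artefacts. That hasn't been tested systematically, only noticed in goldfish and bamboo sharks, but removal is inexpensive and produces usable brain images.

Should the eyes become important, or a specimen prove irreplaceable, first scan a stained surplus head with and then without lenses, back to back at matching settings, to see whether either region changes. For your present plan, remove them in both groups.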